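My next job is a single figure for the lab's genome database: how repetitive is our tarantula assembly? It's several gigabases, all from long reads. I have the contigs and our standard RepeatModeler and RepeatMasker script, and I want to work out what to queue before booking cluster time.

The script's figure comes from library matches plus a built-in search for short repeats, so anything both overlook passes as nonrepetitive. In the slug *Deroceras laeve*, that includes most tandem sequence: satellites barely register, though Tandem Repeats Finder adds over a quarter of the long-read assembly.

I can't assume that amount for a spider, but a large long-read assembly warrants the search by default. I'll queue it on a copy with interspersed repeats hardmasked and log the settings. The database gets the merged coverage of both searches over assembly length, with the addition itemized.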